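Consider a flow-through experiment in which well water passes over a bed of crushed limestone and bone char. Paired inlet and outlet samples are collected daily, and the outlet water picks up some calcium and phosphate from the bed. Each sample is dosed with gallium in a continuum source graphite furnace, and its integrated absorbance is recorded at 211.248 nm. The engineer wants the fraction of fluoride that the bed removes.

A quick outlet-to-inlet ratio could credit the bed with removal that really happened in the furnace, or show a breakthrough that is really phosphate. To see why, write the absorbance at vaporization temperature T as

A_sample = A_blank + k(T) × r(T) × c + P(T).

Here c is fluoride concentration, k is the GaF sensitivity in clean water, r is the fraction of response surviving the matrix, and P is phosphate overlap.

The factor k rises steeply until about 1200 °C and then declines. With moderate calcium, r is near 1 at 1300 °C but roughly 0.8 at 1600 °C, probably because calcium atoms capture fluorine as CaF. P increases with heat. Further heating therefore worsens all three terms, and T belongs just above the maximum of k, around 1300 °C.

Adding fluoride raises A by k × r × c_added. It follows that

c_added × (A_sample − A_blank)/(A_spiked − A_sample) = c + P/(k × r).

The left side gives c only when P is negligible, which leads to this procedure.

1. Heat palladium–zirconium modifier (5 µg palladium) and 30 µg gallium to 1100 °C on a zirconium-coated platform. Cool it, then load 6 µL of sample, 30 µg gallium and 20 µg sodium acetate.

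2. Pyrolyze around 500 °C, safely below the losses above 700 °C.

3. Choose T by scanning standards and outlet water over 1000–1600 °C. The values of r are tentative, so measure recovery with and without the leached minerals.

4. Check for the excess-gallium line near 211.20 nm and for phosphate structure. Fit that structure only with a fluorine-free reference.

5. Dilute toward 0.1 mg/L, and further if P persists. Repeated blanks track carryover and the reagent floor of roughly 0.03 mg/L.

6. Add 0.1 mg/L at unchanged dilution, remaining below about 0.4 mg/L. Apply the formula, undo the dilution, and calculate removal as 1 − c_outlet/c_inlet.

7. Verify identically prepared samples by electrode, which should match if all the fluorine is fluoride.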